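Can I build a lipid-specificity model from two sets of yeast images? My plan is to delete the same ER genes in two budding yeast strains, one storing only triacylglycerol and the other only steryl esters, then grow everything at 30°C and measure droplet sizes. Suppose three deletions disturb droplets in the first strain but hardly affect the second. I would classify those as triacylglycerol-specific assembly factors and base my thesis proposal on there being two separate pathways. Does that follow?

It doesn't follow yet, because the two strains may not reveal defects equally well. Growth at 30°C is adequate for seipin defects in triacylglycerol-only yeast. In steryl ester-only yeast, droplets can be scarce and small, and seipin loss itself can look mild. Your scheme could label even seipin as triacylglycerol-specific.

Put sei1Δ into both backgrounds. Grow the steryl ester parent, control and three mutants for 24 hours at 30°C and at 37°C. The higher temperature gives more droplets and a pronounced seipin defect, probably partly through extra steryl ester. That is established for Sei1 and Ldb16 mutants in BY-derived cells, so your genes need testing. Check viability, and remember that membrane lipids change too. Compare each mutant with its own parent at the same temperature, using whole size distributions.

If the control is clear at 30°C, use those data. If it is clear only at 37°C, rescore there. Drop the specificity claim for any gene that then shows a defect, and propose it only for those that remain normal beside a clearly abnormal control.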